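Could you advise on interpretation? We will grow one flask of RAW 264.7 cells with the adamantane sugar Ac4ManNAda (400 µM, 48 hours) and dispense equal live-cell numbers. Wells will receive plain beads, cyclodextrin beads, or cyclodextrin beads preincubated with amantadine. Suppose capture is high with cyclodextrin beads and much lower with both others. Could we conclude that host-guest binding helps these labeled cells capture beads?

Slower growth at that dose is the common worry, but dispensing equal live-cell numbers takes care of it.

A subtler issue is that a label carried by living cells can change what they do. Yours activates this line even without cyclodextrin, probably through its adamantane, raising CD11b and bringing CD86 and F-actin near lipopolysaccharide-induced levels. That can masquerade as recognition when the macrophages being compared differ in their labeling history.

All of yours come from one flask, so they enter every well equally activated. What differs is whether the beads offer vacant cyclodextrin cavities. A gain that appears with cyclodextrin and largely disappears when its cavities are occupied supports host-guest binding, and your claim concerns only the labeled cells.

You could therefore draw that conclusion. Proceed as designed, and report cyclodextrin-bead capture minus plain-bead capture, with the blocked value alongside.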